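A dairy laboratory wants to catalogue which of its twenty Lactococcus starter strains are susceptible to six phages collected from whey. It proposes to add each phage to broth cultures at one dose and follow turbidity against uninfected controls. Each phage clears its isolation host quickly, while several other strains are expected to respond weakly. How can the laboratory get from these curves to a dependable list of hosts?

A negative host-range result means only that no lysis was detected at one dose with one readout. Divide the pairs into those positive in both broth and spot tests (B), spots only (S), liquid only (L), and neither. Broth finds B + L, so the fraction of spot positives it misses is S/(B + S). Broth data alone cannot supply S, and agreement on isolation hosts says nothing about S among weak responders.

In the alga Ostreococcus tauri, that fraction can reach about half on weakly susceptible strains, for unknown reasons. Spot and liquid assays also disagree in phage work, but the size and direction must be checked for these starters.

It follows that the laboratory needs both measurements. Spot the same lysates on soft-agar lawns from the same cultures at the same temperature. Repeat disagreements both ways with tenfold dilutions and phage-free filtrate. Discrete plaques indicate propagation, whereas clearing only in concentrated spots leaves infection unconfirmed.

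Since the exact host list is the main result, test all twenty strains both ways and report each assay with its dose.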